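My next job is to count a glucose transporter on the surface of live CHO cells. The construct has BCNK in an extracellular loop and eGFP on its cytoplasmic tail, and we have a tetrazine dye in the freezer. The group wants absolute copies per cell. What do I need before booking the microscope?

I need the share that actually gets dye. On HEK293T cells, one IL-4 receptor site reacts quickly for 1-2 minutes, then crawls, leaving about a fifth labeled after five minutes on ice at 1.6 µM. Pushing time, temperature or dose pays progressively less, and extra dye can injure cells.

Findings vary by lab, and my transporter may differ, so I'll test it. I'll divide each membrane signal by its single-molecule brightness from fluorescence correlation spectroscopy, pre-reacting the dye standard with BCNK. Then I'll calculate dye number over (eGFP number/0.8) and divide my counts by that fraction.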